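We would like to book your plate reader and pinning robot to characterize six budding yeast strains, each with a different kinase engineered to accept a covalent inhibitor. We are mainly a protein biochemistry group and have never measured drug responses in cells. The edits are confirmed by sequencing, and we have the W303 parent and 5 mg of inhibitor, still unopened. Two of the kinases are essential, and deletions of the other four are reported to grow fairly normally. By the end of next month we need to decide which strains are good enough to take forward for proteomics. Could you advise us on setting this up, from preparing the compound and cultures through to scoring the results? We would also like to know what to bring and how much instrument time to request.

Start with agar spot tests. Covalent inhibition can fade in liquid within one cell cycle, perhaps as cells make new kinase and free drug runs down, so good strains can look insensitive. This varies between labs and kinases, so check both formats.

Make a 10 mM stock in dry DMSO and freeze single-use aliquots. Pin threefold dilutions of density-matched log-phase cultures, including the parent, onto YPD with 0.1% DMSO or 10 µM inhibitor (suits CMK; titrate others), added to cooled agar. Photograph daily for three days at 30°C. Run three independent repeats.

For liquid, start at OD600 0.05 in YPD, with eight threefold dilutions from 30 µM plus vehicle, all at 0.5% DMSO. Read every 15 minutes for 24 hours at 30°C with shaking.

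Take forward strains that grow normally untreated and respond at doses sparing the parent. The four nonessential kinases may show no growth response even when fully inhibited, so use a substrate phosphorylation blot or a condition where the deletion struggles. Before proteomics, blot at 0, 15, 60 and 90 minutes in 20 µM. Harvest before phosphorylation recovers, or try redosing every 20 to 30 minutes.

Bring strains, deletion controls, inhibitor, medium, agar plates and clear 96-well plates. Request three robot hours and two overnight runs.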